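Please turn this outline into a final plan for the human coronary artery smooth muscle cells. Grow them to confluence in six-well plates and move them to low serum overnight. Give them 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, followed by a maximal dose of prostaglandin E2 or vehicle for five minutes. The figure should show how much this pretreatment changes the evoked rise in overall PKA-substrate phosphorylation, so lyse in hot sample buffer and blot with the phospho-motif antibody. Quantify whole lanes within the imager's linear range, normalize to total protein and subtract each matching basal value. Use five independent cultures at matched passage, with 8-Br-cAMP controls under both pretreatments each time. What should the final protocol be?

The antagonist has to enter the cells and still be there when cAMP rises. Rp-8-CPT-cAMPS is fairly lipophilic, so 30 minutes at 1 mM should load them reasonably well. It could diffuse out after a medium change, but adding the agonist directly to the well avoids that. Low serum leaves little protein to bind it, and its phosphorothioate resists phosphodiesterases, so I doubt much will disappear in 35 minutes.

At this concentration, a trace of activating impurity or breakdown product could shift resting phosphorylation. My antagonist-only wells would reveal that, and each response already has its own basal value. Maximal prostaglandin E2 might also generate enough cAMP to compete with the antagonist, leaving partial inhibition. That would matter if I called the remainder PKA-independent, but I am only asking how much the pretreatment changes the rise. The 8-Br-cAMP pair will help me interpret a weak effect.

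Once added, the phosphates could be lost during harvesting, although immediate hot lysis should stop phosphatases and kinases together. The antibody may also recognize some sites modified by related kinases, and strong bands will dominate each lane, but both are acceptable for an overall phospho-motif measurement. I see nothing here that justifies more work.

I'll run the outline as written. Each of five passage-matched cultures gets one confluent six-well plate, held overnight in low serum. Three wells receive 1 mM antagonist and three receive vehicle for 30 minutes. Into that medium I'll add vehicle, prostaglandin E2 or 8-Br-cAMP, then aspirate after five minutes and lyse in hot sample buffer. Each culture's six samples go on one blot, with whole lanes quantified in the linear range and normalized to total protein. After subtracting the matching basal values, I'll plot the five paired rises and report their mean difference with a 95% confidence interval.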